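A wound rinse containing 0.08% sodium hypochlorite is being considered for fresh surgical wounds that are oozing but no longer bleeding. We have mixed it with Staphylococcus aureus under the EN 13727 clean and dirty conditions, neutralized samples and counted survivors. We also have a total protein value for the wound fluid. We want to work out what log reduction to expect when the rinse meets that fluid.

Log reduction is log10(initial count/survivors). Survival depends on the chlorine left after side reactions, so a realistic load must consume chlorine as exudate does.

Equal protein does not ensure that. Exudate's protein fragments probably react more readily than folded albumin, while erythrocytes may quench too much. The clean load can therefore overstate killing by several logs, and the dirty load can understate it despite matching protein. It follows that we need peptides, little albumin and no erythrocytes.

The inoculum's medium can supply those peptides. Suspend the bacteria in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L NaCl, pH 7.2. Mix one volume with one of 3 g/L bovine serum albumin, wait two minutes, and add eight of rinse. Thus:

Final peptone = (15 + 5)/10 = 2 g/L.

Final albumin = 3/10 = 0.3 g/L.

Neutralize and count at 1, 5 and 15 minutes, with both standard loads alongside.

This approximates equally diluted acute exudate, on limited evidence. Check it by replacing the albumin with pooled, sterile-filtered acute exudate, using bacteria in standard diluent.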